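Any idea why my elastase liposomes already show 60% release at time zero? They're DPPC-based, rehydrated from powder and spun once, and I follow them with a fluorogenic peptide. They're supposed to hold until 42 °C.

My best bet is that the enzyme is already outside when you start. Drying and rehydration make liposomes leak, and one spin leaves plenty of free elastase behind. Wash two or three times in cold, iso-osmotic buffer, or use a Sepharose CL-4B column. If you dry them loaded, include trehalose inside and out, at about 4 g per gram of lipid.

Next is elastase stuck to the surface, since it is cationic and binds anionic lipids especially well. A higher-salt wash should shift it. The assay could also be responsible. Small peptides can enter some freeze-dried liposomes, so enclosed enzyme reads as released, though this varies by formulation and needs checking in yours. The substrate's solvent can also make them leak. Keep DMSO at or below 1%, and calculate release from initial slopes against a Triton-lysed control, since background in raw fluorescence can masquerade as release.

To tell these apart, respin a time zero sample and assay the supernatant and resuspended pellet at 25 °C, alongside a substrate blank. Activity in the supernatant means carryover, or continuing leakage if it returns after every wash. Pellet activity that salt removes is surface enzyme. If it persists, add excess alpha-1 antitrypsin, which cannot cross the bilayer. Activity that survives, but disappears when you add Triton before the inhibitor, measures shielded enzyme that the peptide can reach. In that case, follow release with fluorescent elastin.

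Keep everything well below DPPC's 41 °C transition after washing, and never add hot buffer. Aim for under 10% at baseline before trying 42 °C.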